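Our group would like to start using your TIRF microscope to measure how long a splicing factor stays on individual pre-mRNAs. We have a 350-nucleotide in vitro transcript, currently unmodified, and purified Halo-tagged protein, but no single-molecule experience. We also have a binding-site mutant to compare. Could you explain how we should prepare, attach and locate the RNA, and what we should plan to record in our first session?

The simplest approach is to anneal your RNA to a DNA oligo carrying both biotin and Cy5, which attaches and locates it in one step. Add a roughly 25-nucleotide handle to the 3' end of both transcripts through the PCR template, well away from the binding site, and gel purify the RNA. Order the complementary oligo HPLC purified, using 2'-O-methyl RNA instead if you will work in extract, where RNase H would cut the hybrid. If a handle disturbs folding, you can biotinylate the 3' end directly and label the 5' end.

Anneal 100 nM oligo with 200 nM RNA in buffer containing 100 mM KCl, heating to 75 °C for three minutes and cooling slowly before adding magnesium. Excess RNA ensures that most spots carry a transcript, and the surplus washes away. Label the protein with a twofold excess of JF549 HaloTag ligand, remove free dye thoroughly, and measure the labeled fraction. Before booking, confirm by gel shift that the labeled protein binds the annealed RNA and prefers it to the mutant.

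At the microscope, we would coat a PEG/biotin-PEG chamber with streptavidin and add 20 to 50 pM RNA, aiming for a few hundred separated spots per field. After imaging those in red, we would add 1 to 5 nM protein in your binding buffer with RNase inhibitor, 0.1 mg/mL RNase-free BSA, Trolox and an oxygen scavenger. Ten minutes at five frames per second is a reasonable start, followed by another RNA image to check for drift. Test your RNA in this buffer beforehand, because scavenger enzymes can carry nucleases.

Plan on half a day for three lanes: wild type, mutant and oligo alone, which reveals sticking to the tether, dye or surface. We should also record beads to align the channels and repeat the wild type at a second laser power. If visits shorten at higher power, bleaching is cutting them off, and we will space out the exposures.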